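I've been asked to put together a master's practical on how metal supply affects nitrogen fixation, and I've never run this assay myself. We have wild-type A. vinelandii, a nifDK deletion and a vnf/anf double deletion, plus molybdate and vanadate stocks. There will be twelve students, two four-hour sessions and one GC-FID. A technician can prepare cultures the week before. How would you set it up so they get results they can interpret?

I'd run all three strains with either molybdate or vanadate, giving each pair one combination in triplicate. Use session one for calibration, injection practice and predictions, and session two for the acetylene reduction assay.

Have the technician passage the strains three times in Mo-free Burk's medium with 10 mM ammonium acetate, using plastic or acid-washed flasks. The evening before the assay, wash the cells into nitrogen-free medium with 1 µM of either metal and shake at 30 °C. Growing them on ammonium first gives you cells even where fixation is impossible.

Students measure OD600, seal 2 mL of culture in a roughly 20 mL vial, and replace 10% of the headspace with acetylene, away from flames. After shaking for 30 to 60 minutes at 30 °C, they transfer headspace to gas-tight vials so that queueing doesn't extend the incubation. Add an ammonium-grown control and a medium-plus-acetylene blank, since acetylene contains some ethylene. Twenty injections at five minutes each take 100 minutes, leaving room for standards and repeats.

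Have them pool their results as nmol ethylene per hour per OD unit, and ethane as a percentage of ethylene. They should find the following:

- Wild type is active with both metals, usually much less so with vanadate, where ethane appears but may be under 1%.
- The nifDK deletion is active with vanadate and makes ethane, but is inactive with molybdate, which represses the alternative enzymes.
- The double deletion is active with molybdate and much weaker with vanadate. There it can still match the wild type, ethane included, so don't present it as a negative control. It accumulates NifDK, which may accept the vanadium cofactor, though that is unproven and trace Mo can contribute. This makes a good discussion point, since ethane doesn't identify the protein and equal ethylene needn't mean equal nitrogen fixation.

Rehearse the whole thing beforehand, checking that the column resolves ethane, ethylene and the large acetylene peak. For ethane, try 500 µL injections on Porapak N at 60 °C. Include the double deletion with neither metal to see whether its activity needs vanadate. If the nifDK deletion is inactive with vanadate, suspect Mo carryover and add passages or allow longer induction. If ethane proves too faint, the ethylene pattern of the wild type and nifDK deletion still carries the lesson. Keep the rehearsal chromatograms so that a failed culture doesn't leave anyone without data.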